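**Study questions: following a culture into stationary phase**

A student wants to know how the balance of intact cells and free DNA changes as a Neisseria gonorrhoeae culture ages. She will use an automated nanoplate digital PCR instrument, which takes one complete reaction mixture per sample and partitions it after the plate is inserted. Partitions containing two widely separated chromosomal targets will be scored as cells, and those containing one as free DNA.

**1. Most people would first try adding the bacteria last and rushing to the instrument. Does that settle matters?**

No. PCR reagents lyse gonococci, and exposure continues while the plate awaits partitioning. The damage may come from alkalinity or from detergent in the mix. A short wait could prove harmless, but escaped DNA would be expected to spread, lowering the cell count and raising the free-DNA count.

**2. Could she keep cells and reagents apart until partitioning?**

Her instrument does not allow it. On a chip accepting successive additions, she could load cells in medium, then PCR mix, then oil. That yields usable counts, though not necessarily better ones than fast premixing.

**3. What should she do?**

She should plate a young culture and simultaneously run it on the nanoplate, both in replicate, with supernatant (1,000 × g, 15 minutes) as a free-DNA reference. After correcting for dilution and analyzed volume, she should compare double positives with colony counts. She should start the time course on this instrument only if they agree.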